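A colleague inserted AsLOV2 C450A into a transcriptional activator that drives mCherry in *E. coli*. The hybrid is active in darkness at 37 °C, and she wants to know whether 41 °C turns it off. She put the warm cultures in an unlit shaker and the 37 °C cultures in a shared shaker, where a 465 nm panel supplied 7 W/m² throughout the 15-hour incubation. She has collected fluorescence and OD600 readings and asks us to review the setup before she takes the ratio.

The 37 °C cultures need to be grown again in darkness, because the panel has probably switched them off.

Sharing the shaker looks harmless, since C450A removes the cysteine that forms the flavin photoadduct. However, that protection should be trusted only for brief handling light. Hours of modest blue light can push the domain into a lit-like state, even in shaken cultures. Flavin photoreduction is the likely cause, though it has not been confirmed in such hybrids.

Her dose was irradiance multiplied by time: 7 W/m² × 54,000 s, or about 380 kJ/m². The threshold is unknown, but about 350 kJ/m² delivered overnight can suffice. Judging from how strongly heat inactivates these hybrids, a reasonable first estimate is a drop of tenfold or more. Her ratio would then compare two off states, and she might discard a good temperature switch.

She should repeat the experiment as follows.

1. Grow the hybrid at 37 °C in darkness, at 37 °C under the panel and at 41 °C in darkness, shielding the dark cultures without restricting their air supply.
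2. Include the activator without the insert in each condition to reveal nonspecific effects, and a strain without the activator to define background.
3. Measure the temperature of the cultures themselves, since a few degrees of lamp heating can imitate a light response.
4. Divide fluorescence by OD600. Calculate fold repression as the 37 °C dark value divided by each treated value.
5. Check that the hybrid falls toward background while the insert-free activator stays high.

The two dark conditions answer her temperature question, and the illuminated one shows whether the shared shaker affects her particular hybrid. If she ever needs it to ignore light, she should first test a range of exposure times that includes her full incubation.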